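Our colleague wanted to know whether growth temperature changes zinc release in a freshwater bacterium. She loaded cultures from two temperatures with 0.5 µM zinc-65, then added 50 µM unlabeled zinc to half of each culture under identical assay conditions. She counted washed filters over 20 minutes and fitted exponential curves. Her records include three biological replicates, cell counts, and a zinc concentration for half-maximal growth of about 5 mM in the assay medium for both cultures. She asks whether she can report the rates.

She can. A chase becomes misleading when it approaches the half-inhibitory concentration for growth (IC50). Influx can then outrun export, and the surplus metal may inhibit the cells or dilute their internal tracer, slowing label loss. Her 50 µM chase is about a hundredth of the IC50 for both cultures, measured in the relevant medium. It also exceeds the tracer a hundredfold. The concentration is suitable, and the ordinary analysis applies.

1. Subtract the counts on cell-free filters, and convert the remainder to labeled zinc per cell using the specific activity of the loading solution and the cell counts.

2. Fit each replicate to C(t) = C0 × exp(−kt), where C(t) is the label remaining at time t, C0 is the starting label and k is the rate constant. Check the residuals for systematic curvature.

3. Calculate the initial rate as k × C0. Compare the fitted C0 with the load measured just before the chase, because an overestimated intercept inflates the rate.

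4. Plot the unchased half of each culture alongside the chased half. This shows how the label would have changed without the addition.

5. Allow for continuing uptake. The fraction of tracer uptake remaining is (Km + L)/(Km + L + U), where Km is the uptake constant, L is the tracer concentration and U is the chase concentration. If Km were 50 µM, about half would continue. Unless she knows that Km is far below her chase, she should call her values net rates.

6. Compare the two growth temperatures using the initial rate, k and the fraction of label retained at 20 minutes. Give the variation among biological replicates for each. The last two measures help when the cultures start with different loads.

She can then report the comparison as net tracer efflux at 50 µM zinc, with no need to repeat it at a weaker chase.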